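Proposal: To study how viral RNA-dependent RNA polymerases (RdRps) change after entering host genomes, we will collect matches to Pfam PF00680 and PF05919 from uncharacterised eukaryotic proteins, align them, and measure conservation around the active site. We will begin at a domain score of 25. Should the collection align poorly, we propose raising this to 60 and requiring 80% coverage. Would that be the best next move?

Review: The fallback asks the same classifier the same question more strictly. That works when unwanted sequences get in by chance. It is unreliable when their relatives helped to train the classifier, because recognising them is then part of what it has learned.

Here the unwanted sequences would be reverse transcriptases (RTs), distant homologues of RdRps that abound in genomes. RT relatives have been present in the source alignments of both your profiles. Raising the bar could retain intact RTs while losing the decayed viral copies that you want to study. The alignment might even look tidier, while differences between two ancient enzyme families were being read as changes following integration.

Since a high score here does not demonstrate viral ancestry, I would replace the fallback with a direct contest, and run it however good the first alignment looks. Infer a phylogeny of each profile's source sequences, and locate the RdRp and RT groups using characterised members. Provided both are present in your release, make one profile per group. Retain candidates whose RdRp bit score clearly exceeds their RT bit score, and remove any with a strong BLAST match to RT or an RT-like PalmScan core. Before measuring conservation, require two more lines of support, for example a Foldseek bit score above 100 against an RdRp and a BLASTP bit score above 50 against a known one.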